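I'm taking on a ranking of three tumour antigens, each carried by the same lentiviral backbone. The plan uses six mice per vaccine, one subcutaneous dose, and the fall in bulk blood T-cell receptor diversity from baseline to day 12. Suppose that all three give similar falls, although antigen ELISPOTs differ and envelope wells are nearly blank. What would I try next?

Each score compares cargo plus carrier with neither. If a shared carrier is active, every candidate inherits its signal, deserved or not. I remember that candidate gene activators in malaria parasites can all seem to work because the DNA-binding protein they're fused to turns on the reporter itself.

My shared part is the vector preparation, which probably stimulates clones that envelope peptides never reveal. I'd be overrating the antigens, and might wrongly call them equivalent.

Empty vector can bring diversity down about tenfold, as far as a vaccine does, even with ELISPOT overwhelmingly on the antigen's side. So next I'd run an empty-vector group alongside the vaccines, matched in production, dose, route and schedule, and sequence everyone before and after at equal depth. I'd score each antigen by its excess over that group. Since diversity may still show nothing, I'd compare the space taken by clones above 1% and recurring V/J biases, judging both against variation between mice.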